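Reading every "1/2b" band pattern as Listeria serotype 1/2b overcounts that type. Certain other serotypes produce identical bands after gaining or losing marker genes, and repeating the PCR repeats the mistake. A signature that is reliable among familiar cases can be shared by unfamiliar ones, which only an independent look reveals.

**Exercise**

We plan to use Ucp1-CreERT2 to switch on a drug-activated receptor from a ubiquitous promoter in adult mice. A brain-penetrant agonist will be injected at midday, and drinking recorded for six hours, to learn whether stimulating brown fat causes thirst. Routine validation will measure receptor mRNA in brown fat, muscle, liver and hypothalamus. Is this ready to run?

**Solution**

The design equates carrying one signature with being one cell type, so anything else bearing it joins the group unnoticed. Ucp1 activity corresponds to the band pattern, and every recombined cell to an isolate given that name. The agonist could stimulate brain cells, with their effects booked to fat.

It isn't ready. Ucp1-CreERT2 can recombine in a small fraction of choroid plexus cells, which a negative hypothalamus does not exclude. Whether they would affect drinking is unknown. First survey an identically induced fluorescent reporter cross, sectioning through the ventricles. Then test labelled sites for the receptor itself. Report the plexus by name, and if it expresses the receptor, confirm any response using local expression in brown fat.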